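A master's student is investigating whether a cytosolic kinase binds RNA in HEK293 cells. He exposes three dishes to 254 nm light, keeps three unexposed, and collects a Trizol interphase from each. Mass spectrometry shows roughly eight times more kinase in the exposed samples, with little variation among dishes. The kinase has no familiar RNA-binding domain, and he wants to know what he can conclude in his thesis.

Such data arise because UV joins proteins to RNA, and the resulting complexes gather between the phases, accompanied by free protein. The spectrometer counts both forms.

**Question 1. Does the eightfold increase demonstrate binding?**

It does not. Free protein recovery itself increases when complexes are present, so separately extracted controls miss part of the background every time. He has a UV-enriched candidate.

**Question 2. How can he measure background fairly?**

He should mix equal amounts of exposed and unexposed SILAC-labeled cells before extraction, making carryover identical for both. The bound fraction of recovered kinase is then (exposed − unexposed)/(exposed + unexposed). If the pooled ratio were 2, only a third would be bound.

**Question 3. What would justify calling it a binder?**

RNase must strengthen the kinase's normal-mass band when equal treated and untreated aliquots, taken before protease digestion, are immunoblotted. This shows that RNA had slowed its migration. He should include unexposed material, nucleolin, β-tubulin, and an RNA stain. Matching bands would indicate mostly free kinase, leaving binding unproven without excluding it.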